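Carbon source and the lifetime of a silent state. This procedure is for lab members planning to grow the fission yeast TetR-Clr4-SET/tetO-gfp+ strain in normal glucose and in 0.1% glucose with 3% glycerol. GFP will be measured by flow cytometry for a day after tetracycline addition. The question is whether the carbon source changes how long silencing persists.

Most people would normalize both curves to time zero, but rescaling cannot equalize chromatin. Although low glucose lowers Epe1 and increases silencing at a native boundary, it weakens this reporter's silencing before release.

1. Run both cultures before tetracycline with identical settings and size gate, so that their GFP distributions are comparable.
2. Repeat, because a reproducible shift toward higher GFP means unequal starts.
3. Don't call slower decay better memory, since low-glucose cells also appear to grow more slowly.
4. Report the starting defect, and record inheritance as unresolved in this assay.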